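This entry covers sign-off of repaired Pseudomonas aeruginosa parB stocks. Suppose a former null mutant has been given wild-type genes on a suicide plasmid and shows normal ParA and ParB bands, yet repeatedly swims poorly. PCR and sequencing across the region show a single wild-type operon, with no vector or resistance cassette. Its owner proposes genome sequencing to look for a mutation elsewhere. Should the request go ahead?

1. Read the locus data first, because they determine what poor rescue means. A P. aeruginosa parB null that still carries the complementing plasmid at its native locus can remain defective despite normal bands, although the evidence is one unquantified observation. This stock has one wild-type operon and no foreign DNA. It is a verified revertant, so that concern does not apply.

2. Check that the swimming records include the wild-type parent under matching conditions. Restoring the locus corrects the motility defect caused by losing parB, so a reproducible deficit that remains needs another explanation.

3. Prepare DNA from the repaired stock, the null it came from and the laboratory's wild-type parent. The parent lets you discard differences from the published reference that all your strains share. The null shows whether a change predates the repair.

4. Treat any remaining variants as candidates, since a sequence difference alone does not establish a cause.

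5. Approve the sequencing. With the native region already verified, looking for a secondary mutation is the right next step.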